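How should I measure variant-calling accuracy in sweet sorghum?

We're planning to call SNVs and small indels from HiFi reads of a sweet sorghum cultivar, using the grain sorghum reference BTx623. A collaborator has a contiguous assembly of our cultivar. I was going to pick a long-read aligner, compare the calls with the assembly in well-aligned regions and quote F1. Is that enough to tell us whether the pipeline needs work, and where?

A read can align inside a trusted region without having come from it. In plants with much sequence that lacks a one-to-one reference counterpart, such reads can create false SNVs, sometimes at mapping quality 60. Restricting the scored regions doesn't exclude them, and F1 alone won't identify them. It is worth testing your sorghum as follows.

1. Run dipcall on the assembly with asm5, moving to asm20 if divergence is high. Keep the one-to-one regions and check the variants against read k-mers with Merfin.
2. Generate about 10-fold and 30-fold coverage from the assembly with PBSim3, using 12 kb mean templates and ten passes, and process it with ccs. Two depths will show whether more reads make things worse.
3. Look up where each read was generated. Put those with more than half their bases from one-to-one regions into a filtered set, and keep the complete set too.
4. Align each set to all of BTx623 with minimap2, using pbmm2 parameters, and with Winnowmap2. Treat minimap2 as your starting choice. They are comparable on diploid human data, but Winnowmap2 can give lower F1 in plants against truth made with minimap2.
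5. Run GATK HaplotypeCaller as diploid. Discard calls whose quality by depth is under 2, or under 5 for single-base indels.
6. Evaluate one chromosome with RTG vcfeval. Give precision P, recall R and F1 = 2PR/(P+R) separately for SNVs and indels. Expect the filtered set's recall to be lower than is usual for a diploid.

If an aligner gap remains after filtering, look at settings and truth-set bias before committing. The comparison that matters most, though, is precision with and without filtering. If both are high, carry on. If both are low, investigate the truth set, dosage errors and indel artifacts. If filtering rescues it, you have mismapping. A closer reference or stricter mask has yet to be shown to fix that, so try one and repeat the benchmark.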